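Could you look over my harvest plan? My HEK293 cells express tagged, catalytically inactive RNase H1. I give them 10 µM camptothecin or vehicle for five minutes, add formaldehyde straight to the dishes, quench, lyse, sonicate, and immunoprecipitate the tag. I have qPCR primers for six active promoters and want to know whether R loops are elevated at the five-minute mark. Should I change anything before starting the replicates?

Go ahead as planned, and fix the cells as soon as the five minutes are up.

Harvesting straight from camptothecin causes trouble when unfixed cells go into SDS for DNA-RNA immunoprecipitation. The detergent denatures trapped topoisomerase I, and the nicks left behind appear to let neighboring hybrids unwind during extraction. That workflow needs about 15 drug-free minutes for resealing. Your cells meet formaldehyde before any detergent, so the RNase H1 is already crosslinked where it bound. Adding a washout would only move your measurement away from the moment you care about.

Stagger the dishes so that exposure, fixation and quenching times match. Shear the chromatin to similar sizes and save an input aliquot from every sample. Include an untranscribed region, along with an IgG or untagged control, to establish background.

For each promoter, calculate percent input and divide the camptothecin value by the vehicle value within each biological replicate. A reproducible rise in signal that stands clear of background supports increased R loops at five minutes.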